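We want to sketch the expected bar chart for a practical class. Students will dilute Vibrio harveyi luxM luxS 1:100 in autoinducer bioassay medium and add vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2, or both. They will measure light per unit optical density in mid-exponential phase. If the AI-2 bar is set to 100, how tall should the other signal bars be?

The reading comes before much CAI-1 accumulates, although cqsA is intact. Relay phosphorylation sums three inputs: LuxN + LuxQ + CqsS. HAI-1 only partly reduces the first, so phosphorylation stays high and LuxR stays low. The cells therefore resemble a dark luxS cqsA mutant, which makes only HAI-1.

Giving each signal a sizeable share would miss this. Use a log axis, with rough empirical heights of 0.1 for HAI-1 and 200 for both. Overnight, CAI-1 may lift the HAI-1 bar considerably. Findings vary between labs, so rehearse with early and late readings.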